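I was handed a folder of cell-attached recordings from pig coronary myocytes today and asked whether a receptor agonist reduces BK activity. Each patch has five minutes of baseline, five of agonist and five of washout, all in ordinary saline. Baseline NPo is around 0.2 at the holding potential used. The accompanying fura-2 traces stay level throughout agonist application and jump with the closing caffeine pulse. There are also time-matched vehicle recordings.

What could make a simple before-and-after comparison misleading? If an agonist mobilizes calcium, that rise stimulates BK channels and can hide simultaneous inhibition, especially when the patch hardly opens at rest. In that case I would want calcium held high with ionomycin in a calcium-containing bath before the agonist went on.

But these fura-2 traces are flat during the agonist, and the caffeine response shows that the dye could report a rise. There is no calcium increase to offset an inhibition. An NPo of 0.2 also gives me plenty of openings to lose. Ionomycin would just move the cells further from their normal state, so I will analyze the files as they are.

For each period, I will multiply each open-channel count by the time spent at that count, sum the products, and divide by total time to get NPo. Inhibition per patch is 1 − NPo(agonist)/NPo(baseline). I will compare that with the same quantity in the vehicle recordings, look for recovery on washout, and check unitary amplitude because the cell's own voltage is unclamped. Then I can report the estimate with its uncertainty.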